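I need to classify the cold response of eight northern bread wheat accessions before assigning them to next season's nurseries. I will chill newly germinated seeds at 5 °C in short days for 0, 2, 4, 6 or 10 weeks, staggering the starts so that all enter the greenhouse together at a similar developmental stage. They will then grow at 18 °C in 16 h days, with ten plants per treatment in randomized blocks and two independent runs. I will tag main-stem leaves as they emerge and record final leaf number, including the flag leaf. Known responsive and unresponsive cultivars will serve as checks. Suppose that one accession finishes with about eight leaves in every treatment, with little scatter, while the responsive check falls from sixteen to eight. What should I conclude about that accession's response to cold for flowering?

The unchilled plants carry most of the information. They finish at about eight leaves, as few as the responsive check makes after full chilling, so this accession commits to flowering early without any cold. The check's fall from sixteen to eight shows that the chilling worked and that the greenhouse did not itself vernalize everything.

Could the flat line come from which plants I ended up counting? An accession can contain both spring and winter types, and only plants that produce a flag leaf get a final leaf number. If winter types stayed vegetative and dropped out of my unchilled group, the remainder would give a tight eight everywhere. But my sixteen-leaf check shows that I am following plants long enough to score late ones, and a full set of tagged plants at eight leaves would leave no room for a sizable winter fraction. Deaths during chilling cannot explain early flowering in plants that were never chilled.

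Slow growth in the cold is not a persuasive explanation either. I am counting all main-stem leaves, and the plants enter the greenhouse at a similar stage. Short days during chilling could contribute to a response, but there is no response here to apportion.

The real limit is that eight leaves is near the lower end for wheat. Several leaves are already present in the embryo, and more are initiated before the apex can switch. With 16 h days pushing flowering hard, there may be little room for cold to remove any more. A modest response could therefore be hidden here and emerge under shorter days, where unchilled plants might make more leaves. More replicates under the same conditions would not expose it. That limits how broadly I can use the word insensitive, but does not weaken the evidence that cold is unnecessary in long days.

Provided the counts include essentially every plant sown, I am confident in recording this accession as spring habit, with no vernalization requirement and no detectable reduction in leaf number after chilling, at 18 °C in 16 h days. I will assign it to the spring nursery and leave its response under shorter days marked as untested.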